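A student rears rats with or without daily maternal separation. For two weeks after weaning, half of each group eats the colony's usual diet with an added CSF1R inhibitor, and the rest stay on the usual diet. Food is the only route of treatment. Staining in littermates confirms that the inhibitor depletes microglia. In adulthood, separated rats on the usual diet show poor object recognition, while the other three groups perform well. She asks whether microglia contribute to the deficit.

**Question 1. When can a depletion study's control treatment help create the deficit?**

This may happen when newborn controls are anesthetized and injected with empty liposomes, which microglia engulf. Stress could then act together with a second challenge, and depletion would block their combined effect. The idea is tentative, and testing it takes saline and uninjected groups in each rearing condition.

**Question 2. Does that apply to her rats?**

It does not. The drug came in food, and her controls simply kept eating their normal diet. They received no particles, needle or anesthetic, so they already show what separation does by itself. Saline groups would control for a procedure she never used.

**Question 3. How should she proceed?**

She should run the ordinary rearing-by-diet analysis, allowing for litter and sex. She calculates separated minus normally reared performance on each diet, then estimates the difference between those effects with a confidence interval. A clearly smaller deficit with the inhibitor, without impairment in normally reared rats, supports a microglial contribution, subject to the drug's usual limits of specificity.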